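Potassium efflux assays are meant to reveal which surface sugars the antibacterial protein colicin N needs. Deleting the enzyme that attaches one sugar stops E. coli leaking, yet deleting an enzyme that supplies it barely helps. Possibly enough receptor survives to bind the small dose.

My other reading concerns the short tails that fasten the proteasome's cap to its core. With one residue trimmed from the Rpt2 tail, the complex withstands a destabilising protein, possibly through remaining contacts. Removing three exposes the tail's contribution. Both times, an incomplete shutdown makes something that matters look dispensable.

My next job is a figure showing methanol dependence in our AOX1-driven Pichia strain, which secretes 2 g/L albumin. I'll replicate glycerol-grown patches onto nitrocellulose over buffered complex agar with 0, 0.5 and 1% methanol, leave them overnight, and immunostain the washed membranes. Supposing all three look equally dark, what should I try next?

My methanol-free plate resembles the supply mutant and the trimmed tail. Away from glycerol, AOX1 probably runs a little, and the accumulated albumin could saturate the stain. I'd wrongly read that as indifference to methanol. Unlike those cases, though, complete removal won't finish my job: an empty-vector strain supplies a proper negative but no dose curve.

A strong secretor can apparently stain fully without added methanol, although that rests on little evidence, so inserting lower doses would get me nowhere. I'll blot serial dilutions of supernatants from density-matched cultures instead. If the figure must show patches, I'll use a weak secretor beside the empty vector, sample closely from 0.01 to 0.3%, and look for staining to emerge around 0.05–0.2%.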